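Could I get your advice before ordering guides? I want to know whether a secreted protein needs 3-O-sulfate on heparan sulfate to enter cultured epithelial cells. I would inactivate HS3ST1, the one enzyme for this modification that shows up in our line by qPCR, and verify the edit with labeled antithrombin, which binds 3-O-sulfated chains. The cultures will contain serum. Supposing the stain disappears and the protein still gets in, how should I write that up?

Writing "entry does not require 3-O-sulfate" would assume a removal you haven't demonstrated. In human HCT-116 cells, HS3ST1 is also the only such enzyme detected by qPCR, and its knockout takes antithrombin staining to background while most of the 3-O-sulfated heparan sulfate measured by mass spectrometry stays. How much your line would keep is unsettled, but if it behaves similarly, your protein could still have the modification available.

Analyze parental cells, edited cells and medium alone by liquid chromatography-tandem mass spectrometry. Purify the chains with a recovery standard present, add carbon-13 standards for several 3-O-sulfated structures, digest with heparinases I and II, label with 2-aminoacridone and quantify each structure.

If the medium gives a signal, trace it and repeat, trying washed or serum-free cells first. If the medium is clean and structures persist, name only those that fell. If they occur only in parental cells and recovery is good, report depletion of the panel you measured.

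Without that measurement, write that entry continues without the products of HS3ST1.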